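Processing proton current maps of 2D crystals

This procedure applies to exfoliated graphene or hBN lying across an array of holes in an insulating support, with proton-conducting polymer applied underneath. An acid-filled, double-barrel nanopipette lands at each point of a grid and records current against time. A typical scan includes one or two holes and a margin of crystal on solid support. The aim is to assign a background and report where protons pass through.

The margin belongs to the same sheet that covers the holes, and that sheet has been through polymer coating, which creates wrinkles. The cavity under a wrinkle can connect a supported spot to a hole. Protons crossing there can then reach the polymer even though the support is intact, so the margin is not automatically a blank.

1. Determine the local thickness. Monolayer hBN conducts readily, while four layers should give nothing detectable. Weaker wrinkle signals in two or three layers are plausible but untested.
2. Check the controls. Bare polymer should give far more current, showing that the circuit works, and thick hBN should give none, showing that it seals. Graphene should lack a Raman D peak, which signals defects.
3. Image height and adhesion by atomic force microscopy after coating. Mark ridges a few nanometres high and tens wide. Include adjacent holes, since a ridge may connect outside the scan.
4. Keep only settled current, such as the final 100 ms of a 500 ms dwell, to exclude transients. Compare barrel-to-barrel currents so that uneven wetting is not mistaken for activity.
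5. Draw the blank on flat supported crystal, clear of ridges and rims. It should read roughly 10 fA. Including active lines would inflate it.
6. Superimpose the maps before rejecting anything. A meniscus-wide line that tracks a ridge to a hole supports real transport. Supported activity without that connection calls for a leak and damage check.
7. Plot separate log-current histograms for flat support, supported wrinkles, wrinkles over holes, rims and featureless areas over holes. Pooling hides their differences, and strain can make intact wrinkles and rims brighter.

Evidence for these channels is limited to very few monolayer hBN wrinkles, and the water thought to fill them is inferred, so check each sample. In vapour-grown films, pinholes and grain boundaries may dominate instead.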